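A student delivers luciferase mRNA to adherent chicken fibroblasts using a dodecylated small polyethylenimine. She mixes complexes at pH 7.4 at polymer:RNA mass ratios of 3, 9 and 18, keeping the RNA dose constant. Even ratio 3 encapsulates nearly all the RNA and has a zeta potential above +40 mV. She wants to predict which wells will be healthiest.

**Must ratio 3 be gentlest?**

No. Staying dispersed can take more polymer than binding does, even at this charge. Ratio 3 could aggregate, giving both more light and more cell death than ratio 18, probably because aggregates settle onto cells.

**What should she measure before predicting?**

She should measure each preparation's diameter after her usual complexation time. Micron-sized particles warn of toxicity.

**How can she test whether aggregates are responsible?**

She can remix the same composition at pH 5.4, including buffer-only and polymer-only controls. Smaller particles with recovered viability implicate aggregation, although pH may change other properties too.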